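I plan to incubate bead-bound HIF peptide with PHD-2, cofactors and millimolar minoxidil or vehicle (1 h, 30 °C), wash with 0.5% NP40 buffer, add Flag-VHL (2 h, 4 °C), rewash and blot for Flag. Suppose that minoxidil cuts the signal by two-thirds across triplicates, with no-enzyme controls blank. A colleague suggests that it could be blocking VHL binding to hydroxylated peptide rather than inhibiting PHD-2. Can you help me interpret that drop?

If the drop were wrongly attributed to PHD-2 inhibition, the fault would have to lie somewhere the controls cannot see. Blank no-enzyme samples show that VHL capture requires hydroxylation, but they cannot reveal interference with binding, since they have no signal to lose. The colleague's suggestion therefore has to be judged from the order of the steps.

Minoxidil is present during hydroxylation and is washed away before VHL arrives. To block binding, it would have to survive those washes and stay effective through a two-hour incubation. It is a small, unreactive molecule with no evident means of gripping a short hydroxylated peptide, and the pocket that recognizes hydroxyproline belongs to VHL, which never meets the full dose. As a rough estimate, three washes with tenfold to twentyfold dilution each would bring millimolar drug down to about micromolar or less. Removing two-thirds of the signal would then require it to be a potent VHL ligand, which is unlikely.

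The other unseen step is the enzyme reaction itself. At millimolar concentration, minoxidil might bind the iron cofactor and lower activity without occupying the active site. This is plausible when iron is supplied at micromolar levels, but it would still mean less hydroxylation. It affects the mechanism that can be claimed, while the vehicle control already accounts for the solvent.

The drop is best read as inhibition of PHD-2-mediated hydroxylation under these conditions, and VHL blockade is an unlikely explanation. Two-thirds approximates the loss of product if capture and blotting are linear. For a direct answer to the colleague, peptide can be hydroxylated without drug, then exposed to minoxidil and washed as usual, and it should retain full VHL binding. Titrating iron, 2-oxoglutarate and ascorbate would address how the inhibition occurs.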